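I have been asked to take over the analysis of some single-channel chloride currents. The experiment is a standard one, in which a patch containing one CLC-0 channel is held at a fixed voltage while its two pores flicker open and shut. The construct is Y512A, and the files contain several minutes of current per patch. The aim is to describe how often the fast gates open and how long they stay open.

Zero current can mean either that both fast gates are shut or that the shared slow gate is. Even Y512A closes that slow gate frequently at −60 mV and pH 7.4, and closures below 200 ms blend into the fast distribution. Skipping only conspicuous silences would therefore make opening seem too slow. I will estimate the fast time constant from the initial line of the semilog cumulative zero-current dwell plot, then exclude zero-current events exceeding five times that, roughly 50 ms, removing both their time and their transitions. Limited evidence favors C212S as much cleaner, which heavily filtered traces would let me check.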